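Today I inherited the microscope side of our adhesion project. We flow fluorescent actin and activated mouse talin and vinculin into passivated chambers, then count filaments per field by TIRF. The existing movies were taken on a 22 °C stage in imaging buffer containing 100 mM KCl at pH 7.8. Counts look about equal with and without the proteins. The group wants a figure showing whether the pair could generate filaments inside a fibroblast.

Counting filaments changes the detector, but the chemistry is the same as in a cuvette. These chambers had enough salt to screen the complex's contacts with actin, without the warmth and neutral pH that help assembly in a fibroblast. I would expect equal counts there even from a working complex.

I will keep 100 mM KCl and bring the chamber to 37 °C and pH 7.0 together. That means adjusting a MOPS imaging buffer while warm, preheating solutions, and heating the objective, which otherwise cools the coverslip. I will measure the temperature in the chamber itself.

Background filaments will appear faster, so I will lower the actin until fields are countable. Then I will count at a fixed time for each protein and the pair, dividing by matched actin-only counts.

A parallel set at 20 °C, pH 7.8 and 25 mM KCl will tell me whether these aliquots can nucleate at all. Two negatives would point toward bad protein or incomplete activation. Even a warm positive speaks only for activated mutants, so I will add profilin and try higher salt before mentioning fibroblasts in the legend.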